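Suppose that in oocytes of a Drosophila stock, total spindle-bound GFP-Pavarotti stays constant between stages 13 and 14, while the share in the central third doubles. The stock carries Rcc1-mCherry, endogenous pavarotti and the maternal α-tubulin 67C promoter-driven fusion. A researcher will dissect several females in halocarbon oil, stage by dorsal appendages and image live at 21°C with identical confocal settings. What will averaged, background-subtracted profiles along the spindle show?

Background-subtracted GFP fluorescence tracks the amount of fusion protein, provided the detector is unsaturated and the spindles lie at comparable depths. A constant spindle-bound total therefore gives the same integrated signal at both stages, and any gain in the middle must be matched by a loss from the flanks. For illustration, if the central third rose from 35% to 70%, the outer thirds together would fall from 65% to 30%.

The tubulin promoter, added to endogenous pavarotti, could raise the kinesin above its natural level. That would matter for a claim about wild-type oocytes, but the redistribution is given for this stock, and this stock is being imaged. Whatever causes the shift, the profiles will record it.

Aligned on the spindle centre and scaled to spindle length, the averaged profiles will have about the same total area. Stage 14 will show stronger central enrichment, near the Rcc1-mCherry-marked chromosomes, with twice the stage 13 signal in the central third and correspondingly less toward the poles.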